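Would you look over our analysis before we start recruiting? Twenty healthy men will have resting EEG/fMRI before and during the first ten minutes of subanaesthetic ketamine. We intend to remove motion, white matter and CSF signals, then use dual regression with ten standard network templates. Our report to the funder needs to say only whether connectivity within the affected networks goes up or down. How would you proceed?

Go ahead with your conventional cleaning. The choice of clean-up decides the direction of early ketamine effects when the outcome is whole-brain correlation between pairs of nodes. There, tissue or physiological regression gives mostly increases, and denoising by independent component analysis (ICA) gives mostly decreases. You are using network dual regression and need only its direction. That analysis gives decreases with or without ICA. They are generally stronger and more widespread with it, but your funder's question gets the same answer either way.

Here is how I would run it.

1. Define the baseline and infusion windows in advance, preferably with equal lengths, and set your exclusion rule for head movement.
2. Realign the images, register them to standard space and inspect the registrations. Use the same smoothing for both periods.
3. Regress out the white matter and CSF signals together with 24 motion terms, and apply a 0.01 Hz high-pass filter consistently to data and regressors.
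4. For each man and each period, enter all ten templates together as spatial regressors. This gives one time course per network.
5. Enter those time courses together as temporal regressors for the same data. This gives his own map of each network in that period.
6. Subtract each baseline map from the matching ketamine map. Test the differences in both directions with a sign-flipping permutation test, correcting for the voxels, networks and directions examined.
7. Record the sign of the significant changes, and describe the cleaning in your methods as you normally would.

Expect the networks that change significantly to show lower connectivity during ketamine. You have no need for parallel ICA or surrogate-regressor analyses to establish that direction. Run the single pipeline, and give the funder the result as the direction of change in network connectivity measured by dual regression.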